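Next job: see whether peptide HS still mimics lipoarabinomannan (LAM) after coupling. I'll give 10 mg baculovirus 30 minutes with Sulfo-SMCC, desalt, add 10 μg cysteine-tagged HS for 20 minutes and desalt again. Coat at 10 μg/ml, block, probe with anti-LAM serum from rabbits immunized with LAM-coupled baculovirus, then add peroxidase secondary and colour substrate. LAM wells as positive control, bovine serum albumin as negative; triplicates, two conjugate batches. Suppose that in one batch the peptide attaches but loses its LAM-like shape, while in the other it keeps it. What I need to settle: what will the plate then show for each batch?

The serum was raised against LAM on baculovirus, and the peptide is being presented on that same carrier. Baculovirus is strongly immunogenic, so these rabbits will have made plenty of antibody to its proteins, and possibly to the linker if similar coupling chemistry was used.

The amounts make this serious. Even with complete coupling, 10 μg peptide on 10 mg virus is only 0.1% by mass. A 10 μg/ml coat therefore contains at most about 10 ng/ml peptide, with a thousand times as much carrier. Blocking will not stop specific antibodies from binding that carrier, and diluting the serum will weaken the peptide signal along with it.

Both batches should therefore give strong, probably similar colour, whether or not HS has kept its shape. Any extra binding to the good batch will sit on a large carrier signal and could not be separated from differences in coating. LAM wells will be positive and albumin wells near blank, so the plate will look valid, but neither control contains baculovirus. Triplicates will just reproduce the misleading signal, and the failed batch would pass.

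Change the detecting antibody before running this. Use an anti-LAM monoclonal known to recognize HS, with its matching secondary, or serum raised against LAM without baculovirus. If this serum is all that is available, absorb it with mock-coupled virus and confirm that carrier binding has gone while LAM binding remains. Either way, include wells of virus treated with Sulfo-SMCC and capped with cysteine, and check that soluble LAM competes away any signal above those wells.

With those changes, and enough peptide attached to detect, the batch that keeps its shape should give LAM-inhibitable signal above the mock conjugate, while the other should stay at background. As currently planned, both will read positive.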